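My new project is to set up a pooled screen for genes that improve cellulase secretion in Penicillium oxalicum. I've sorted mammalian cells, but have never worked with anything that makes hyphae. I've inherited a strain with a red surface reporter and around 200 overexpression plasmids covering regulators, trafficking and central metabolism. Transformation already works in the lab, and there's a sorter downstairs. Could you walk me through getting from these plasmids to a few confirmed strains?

The main difference from mammalian work is that you sort spores, very young germlings or protoplasts, because hyphae clog the instrument. First check that red signal tracks secreted cellulase, ideally using a known high producer. Sample conidia germinating in inducing medium from about 6 to 16 hours, looking for signal while germ tubes are still short. Include a reporter-free control, and avoid glucose repression and cellulose particles.

Transform in pools of about 20 plasmids, grouped by function, aiming for 2,000 or more transformants overall. Sporulate under selection, harvest in 0.05% Tween 80, and freeze some starting pool.

Germinate, filter through 40 µm mesh, and use a 100 or 130 µm nozzle, after clearing fungal spores with the facility. Collect the top 1 to 5% relative to size, since bigger germlings look brighter. Sporulate and repeat once, then plate for colonies. Sequencing inserts before and after shows which genes were enriched.

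Germlings suit regulators, but trafficking and metabolism genes may help only once secretion is heavy. If those pools look like the parent, induce mycelium on cellulose for about 72 hours, digest to protoplasts and filter. Sort gently and regenerate in medium with 1 M sorbitol, expecting roughly a third to survive. Trichoderma protoplasts keep usable surface reporter signal, but check yours against identically treated controls.

Purify 50 to 100 isolates through single spores, identify their inserts, and assay supernatants after five to seven days on cellulose. Take the best ten into triplicate flasks against an empty-vector control, measuring filter paper activity and protein. Confirm each gene in three fresh transformants, because integration site and copy number can create false hits.

If fluorescence doesn't predict yield at either stage, 200 plasmids is few enough to screen individually in 24-well plates.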